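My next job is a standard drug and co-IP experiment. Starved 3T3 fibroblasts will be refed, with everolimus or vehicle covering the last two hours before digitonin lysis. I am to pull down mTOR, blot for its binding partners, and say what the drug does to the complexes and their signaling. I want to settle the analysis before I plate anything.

Above all, I must divide both Raptor and Rictor by the mTOR in the same precipitate. Each drug ratio then gets divided by the refed vehicle ratio to give relative recovery.

My instinct would have been to treat Rictor as the band that stays put. In this system, though, two hours of 40 nM everolimus lowers it as well as Raptor. Scaling to it would erase some of the Raptor loss, and demanding equal Rictor would have me repeating perfectly good IPs. The pattern that calls for checking capture and extraction is mTOR falling in proportion to its partners.

I therefore need all three proteins blotted in IPs and inputs. I also want a dish left starved, because refeeding lifts Rictor recovery and I should know whether the drug just prevents that lift.

Signaling needs separate evidence, since AKT S473 stays phosphorylated while Rictor recovery drops. I will describe the co-IP changes as reduced recoverable association and set aside enough input to judge activity from phospho-S6 and phospho-AKT S473.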